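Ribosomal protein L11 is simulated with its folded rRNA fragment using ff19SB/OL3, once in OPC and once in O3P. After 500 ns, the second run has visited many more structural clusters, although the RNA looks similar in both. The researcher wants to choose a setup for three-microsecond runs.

**1. Inspect the protein for damage first. What should you examine?**
Check its own RMSD for a high, broad distribution, then view loops and termini. Polarizable O3P can disorganize them, and unraveling creates clusters too.

**2. Which water belongs in production?**
Choose fixed-charge water, running ff19SB/OL3 in OPC beside ff14SB/OL3 in SPC/E.

**3. Does an intact OPC complex at 500 ns settle the matter?**
No. Intricate RNA folds and, on thinner evidence, interfaces can fail later. Compare tertiary and interface contacts between setups for all three microseconds.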